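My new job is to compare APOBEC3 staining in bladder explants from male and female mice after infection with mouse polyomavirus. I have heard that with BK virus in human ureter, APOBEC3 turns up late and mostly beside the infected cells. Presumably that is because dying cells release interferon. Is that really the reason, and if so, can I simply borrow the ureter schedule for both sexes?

I need to separate the pattern from my story about it. BK-infected ureter cultures have widespread viral protein and almost no APOBEC3 at day 14. By day 21, the sensible time to fix them, APOBEC3 is widespread around extruding cells, largely in antigen-negative neighbours.

The reason is less secure than I assumed. Interferon does drive APOBEC3A through Janus kinases in differentiated human urothelial cell cultures, but it does not account for APOBEC3B. That damage releases interferon locally in tissue is a hypothesis, and some neighbours may instead be reacting to virus of their own that staining misses.

So I cannot reason my way to a date, particularly with a different virus, organ and species. An early harvest could make both sexes look unresponsive, and a single harvest could confuse a difference in pace with one in strength.

I will run infected and mock explants of each sex through a time course that reaches visible damage, with a positive staining control. I will co-label viral antigen and mouse APOBEC3, score infected cells and their neighbours, and only then set the comparison day.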